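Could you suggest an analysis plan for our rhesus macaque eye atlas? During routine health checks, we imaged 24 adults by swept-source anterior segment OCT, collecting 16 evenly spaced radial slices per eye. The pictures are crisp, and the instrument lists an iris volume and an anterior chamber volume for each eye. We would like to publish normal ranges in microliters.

Correct the outlines behind those numbers first. Pigment dims the iris root, and the pupil edge merges with the lens, so software can omit tissue even in crisp pictures. In humans, expect the iris to read up to about a tenth low and the chamber about 1% high. Those amounts may not hold in macaques.

1. On every slice, carry the iris root out to the ciliary body junction. This matters most, because tissue far from the axis contributes the most volume.
2. Include the whole pupil margin and the posterior pigment epithelium.
3. Put the angle recess at its true apex, and fix the anterior lens surface.
4. Have a colleague check the tracing.
5. Recompute each volume as V ≈ (π/16) Σ(A × r) over the 32 half-slices, where A is the outlined area and r is its centroid's distance from the scan axis. Working in millimeters gives microliters.

Build your ranges from the corrected values, and mention that even expert tracing is uncertain at the root.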